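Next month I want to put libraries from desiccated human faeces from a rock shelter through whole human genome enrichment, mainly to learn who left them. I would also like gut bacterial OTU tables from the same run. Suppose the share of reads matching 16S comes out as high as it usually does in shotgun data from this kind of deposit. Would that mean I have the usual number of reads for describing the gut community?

I couldn't conclude that. In ancient dental calculus, the 16S share holds up through human genome capture, yet the fraction of those reads assigned to OTUs drops by about half. Dentin fares worse. Faeces may behave differently, but a normal 16S share is exactly what I would see if the problem were present, so I can't multiply it by a shotgun assignment rate.

I need a few libraries sequenced both before and after enrichment, cut to equal read totals and run through one pipeline. For each I'll tally unique 16S matches and unique assigned reads per million sequenced, with duplicates still counted in the total.

If the assignment rate slips but the assigned yield is steady, the 16S tally is merely inflated and my depth is fine. If the yield slips, I'll try proportionally more sequencing and see whether new unique assigned reads actually arrive. I'll compare the paired gut profiles after rarefying on assigned counts.

I'll set aside some of each library before adding baits, and use those portions for the bacteria wherever I can afford to.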